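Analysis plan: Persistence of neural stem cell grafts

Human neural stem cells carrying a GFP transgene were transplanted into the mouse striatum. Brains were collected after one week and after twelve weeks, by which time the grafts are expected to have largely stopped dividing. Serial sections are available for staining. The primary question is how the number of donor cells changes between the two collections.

Donor cells will be identified by human nuclear antigen throughout the sampled sections, without a GFP mask. A reporter requires continued expression, so surviving cells that turn it down would otherwise be scored as lost. Quiescent-like fly tumor neuroblasts can lose GFP, but whether these grafts do is unknown.

To check, we will divide GFP-positive donor cells by all donor cells separately at each time. A declining fraction with steady donor numbers will be read as reporter loss. Only declining donor numbers will count as graft shrinkage and prompt cell-death assays.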